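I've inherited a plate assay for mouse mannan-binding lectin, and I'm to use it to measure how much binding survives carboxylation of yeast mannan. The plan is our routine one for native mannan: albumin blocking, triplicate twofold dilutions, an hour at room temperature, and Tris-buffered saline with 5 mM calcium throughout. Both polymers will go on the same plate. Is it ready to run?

The routine has only ever had to suit the unmodified material, and now I'm adding a modified one. Changing a material can move the conditions under which it works, so an unchanged protocol may test one near its best and the other far from it. I remember that lipid-polymer membranes can leak after an oil pretreatment that is perfectly good for plain lipid. Leftover oil may be responsible, but the blend is what looks defective.

In my case the carboxylated mannan could look defective, and I'd report too little surviving binding. Calcium is my suspect because of the human lectin, for which 5 mM understates the derivative's binding even when in vast excess over carboxylate. There, 30 mM and above gives partial recovery, with no agreed explanation. I can't assume that the mouse protein behaves alike.

So it isn't quite ready. I'll repeat both dilution series at 5, 30 and 100 mM CaCl₂, each with its own blanks and matching washes. If the suspicion is right, the derivative's curve should move toward a stationary native curve, and I'll compare them where that movement ends. If the gap stays constant, the routine buffer will do.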